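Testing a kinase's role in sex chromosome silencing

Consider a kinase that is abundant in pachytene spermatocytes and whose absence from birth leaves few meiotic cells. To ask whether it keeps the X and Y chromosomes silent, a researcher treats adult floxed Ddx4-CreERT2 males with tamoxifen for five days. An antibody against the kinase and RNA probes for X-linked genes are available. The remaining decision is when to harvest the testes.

Plan in days. Spermatocytes may lose the kinase without dividing, then die and go unreplaced, so waiting weeks can leave mostly undeleted cells with normal silencing. Because the timing depends on the gene, first examine sections 0, 2, 4, 6 and 8 days after the final dose. Count pachytene cells per tubule and score how many lack the kinase. Harvest as soon as most are negative while numbers still approach those of tamoxifen-treated controls. Holding out for complete depletion risks losing the very cells the assay requires.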